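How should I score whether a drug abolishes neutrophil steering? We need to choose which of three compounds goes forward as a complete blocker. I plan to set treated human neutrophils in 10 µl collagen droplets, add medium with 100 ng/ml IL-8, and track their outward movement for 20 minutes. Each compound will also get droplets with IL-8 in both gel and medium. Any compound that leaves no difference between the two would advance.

**Best answer:** That rule could advance a partial blocker. Human neutrophils drift slightly outward in these droplets even with equal IL-8 inside and out, so subtracting that control can hide weak residual steering. Whether the drift is real chemotaxis, perhaps from IL-8 adsorbing to collagen, or a bias needing no gradient is unsettled.

For each compound and the vehicle, add droplets with no IL-8 and reversed droplets with IL-8 in the gel only. Keep cells, dose and imaging matched, and repeat across several donors. Compare uniform with IL-8-free droplets for speed, and report the uniform drift separately.

For direction, calculate the mean change in distance from the droplet center per minute. Cells that still steer should move outward in your gradient, relative to IL-8-free droplets, and inward when it is reversed. An outward bias cannot produce inward movement.

This design is workable, though not proven more accurate. Unless the drift is negligible, report both gradient minus IL-8-free and gradient minus uniform. If they disagree, strike off compounds that leave consistent inward movement, and list the rest as unresolved.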